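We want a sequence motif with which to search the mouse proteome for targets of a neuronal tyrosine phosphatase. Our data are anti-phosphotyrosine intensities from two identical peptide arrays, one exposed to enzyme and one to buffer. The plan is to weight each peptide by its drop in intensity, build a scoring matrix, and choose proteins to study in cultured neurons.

The matrix inherits whatever caused the drops, so begin with one spot. Let d be the fraction dephosphorylated by our enzyme, c the fraction of the remainder altered by contaminants, and m the fraction of surviving epitopes covered by protein. Assuming linear staining:

Loss = 1 − treated/buffer = 1 − (1 − d)(1 − c)(1 − m).

One measurement cannot determine three unknowns. Each can depend on sequence, so replicates could faithfully reproduce a binding motif. We must separate the terms.

An equally concentrated inactive mutant removes d. However, cysteine mutants can trap substrates and raise m, so subtraction is invalid and shared hits need investigation. Orthovanadate at 100 µM or soluble phosphopeptide at 600 µM can reduce both d and m, so protection is insufficient.

To examine m, stain for retained enzyme. Separately, strip treated and buffer slides with 6 M and then 3 M urea, 20 minutes each, rinse with water, and stain for phosphotyrosine. Persistent loss points to d or c.

Establishing dephosphorylation requires product. React soluble hits, a random non-hit and a known substrate, quench a time course with 1% trifluoroacetic acid, and quantify both forms by HPLC.

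Build the matrix from catalysis-dependent losses that survive stripping, once top hits yield product. Until then, the motif and its predictions are provisional.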